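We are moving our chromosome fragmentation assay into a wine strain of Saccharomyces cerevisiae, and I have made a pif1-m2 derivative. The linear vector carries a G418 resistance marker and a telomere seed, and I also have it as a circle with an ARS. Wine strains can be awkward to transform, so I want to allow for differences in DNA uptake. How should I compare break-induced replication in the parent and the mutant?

Most people would divide by colonies from that circle, but seeded circles can give no pif1-m2 transformants, leaving ratios inflated or undefined. The evidence comes from one vector in S288C, so pilot yours in both strains beside a seed-free CEN/ARS plasmid with the same marker. Unless their relative yields match across strains, use the seed-free one. Give portions of each cell preparation 100 ng of control or linear vector, correct for the fractions plated, and divide linear by control colonies. Measure the parent identically, because changing the control shifts every efficiency.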